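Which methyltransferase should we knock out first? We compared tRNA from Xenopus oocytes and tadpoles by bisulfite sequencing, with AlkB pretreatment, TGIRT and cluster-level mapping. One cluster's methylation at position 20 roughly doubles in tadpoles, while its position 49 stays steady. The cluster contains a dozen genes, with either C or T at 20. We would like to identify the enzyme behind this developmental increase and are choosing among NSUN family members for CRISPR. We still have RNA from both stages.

Establish that a cytosine is involved before ordering guides. Your T-containing genes may carry acp3U at position 20. It withstands AlkB, and TGIRT frequently reads it as C. If tadpoles express more of those genes, or modify that uridine more fully, apparent methylation rises with no change in m5C. You could be searching for an enzyme that does not exist.

For each stage, write retention ≈ f·m + (1−f)·e. Here f is the proportion of transcripts with a real C, m is the fraction of those resisting conversion, and e is the U-to-C read rate. Your knockout makes sense only if m changes.

1. Divide each stage's RNA among untreated, AlkB-only and AlkB-plus-bisulfite libraries.
2. Record which expressed genes have C20 and which have T20.
3. Distinguish them by other sequence differences, and get f from the AlkB-only reads. Grouping by the base observed at 20 would count the errors as C genes.
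4. Determine e from the T20 genes' unconverted reads, separately for each stage. If you cannot distinguish the genes, check U20-only clusters for the signature. Persistence after AlkB fits acp3U. Mismatches at C that AlkB erases fit m3C, which may be present too.
5. Look for retention in the independently identified C20 reads, or a clear excess over (1−f)·e. Then compare stages using those reads or m ≈ [retention − (1−f)·e]/f. Just dividing by f would amplify the uridine contribution.
6. Consider the context. Position 49 belongs with the established sites, which include 34, 38, 48–50 and 72, but 20 does not. Also exclude poorly converted stem runs and 5′ trimming effects.

If a stage difference in m survives, proceed to enzyme candidates. If no retention survives, drop the m5C call and describe a probable modified-uridine miscall. Mass spectrometry would then be a better investment, since sequencing only suggests acp3U.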